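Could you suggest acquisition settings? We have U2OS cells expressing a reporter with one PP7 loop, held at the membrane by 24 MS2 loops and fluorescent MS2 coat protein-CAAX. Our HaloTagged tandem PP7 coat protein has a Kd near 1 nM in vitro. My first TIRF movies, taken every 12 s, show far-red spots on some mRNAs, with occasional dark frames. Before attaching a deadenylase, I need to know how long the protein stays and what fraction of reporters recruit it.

The usual approach is to image slowly and bridge dark frames, but that joins different molecules into one long event. Despite its affinity, this protein stays only about 3.6 s on a loop in cells, and the loop keeps refilling. Plan two acquisitions.

For dwell, label with about 1 nM ligand and take 100 ms exposures every 0.3 s or faster. Bridge as little as possible, and fit on times to an exponential, allowing for missed brief visits and truncated tracks. Vary the laser power and try a roughly tenfold weaker loop. If dwell barely depends on power, shortens with the mutant, and the RNA stays visible, disappearance means dissociation.

For recruitment, use about 100 nM ligand and image every 2 s for 5 min, exposing protein for 500 ms and RNA for 300 ms. Count mRNAs with at least one 8 s colocalisation, expecting about half, against almost none without loops. Keep that cutoff out of dwell analysis, where it would discard nine visits in ten.

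Remeasure after adding the deadenylase, since fusions may behave differently.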